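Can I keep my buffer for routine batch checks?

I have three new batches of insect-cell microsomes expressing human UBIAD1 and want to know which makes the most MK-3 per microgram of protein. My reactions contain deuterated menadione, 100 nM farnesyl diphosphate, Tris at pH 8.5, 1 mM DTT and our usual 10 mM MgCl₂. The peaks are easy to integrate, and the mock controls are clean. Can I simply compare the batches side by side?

Your donor is farnesyl diphosphate, so the usual buffer is suitable. Added magnesium becomes a problem when these microsomes make MK-4 from geranylgeranyl diphosphate, a reaction that runs best with none. The farnesyl and geranyl reactions instead benefit up to 30 mM, and you are only measuring MK-3.

Keep your 10 mM, match protein and incubation time, subtract the mock signal and compare the batches. Report the buffer with your numbers. Experience varies among labs, so confirm the magnesium and pH responses as part of characterizing each new preparation.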